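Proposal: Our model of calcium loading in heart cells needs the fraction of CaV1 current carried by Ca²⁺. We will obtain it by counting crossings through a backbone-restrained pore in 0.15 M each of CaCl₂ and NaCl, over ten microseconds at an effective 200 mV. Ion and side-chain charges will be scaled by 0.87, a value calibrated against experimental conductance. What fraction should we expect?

Review: Most readers will worry that the force field makes calcium stick too tightly, but the calibrated charge scaling already addresses that. My concern is that a branching fraction will be exported from strongly driven conditions to a cell that never experiences them. When two routes have unequal barriers, the work done by an outside force need not lower both alike, and a route that is normally almost shut may come to carry much of the traffic.

The almost shut route here is Na⁺ slipping past the two Ca²⁺ ions in the filter. Every extra 100 mV offers about 10 kJ/mol per elementary charge, against a bypass barrier near 33 kJ/mol. That probably explains the loss of discrimination, though the mechanism is unsettled. Expect about one Ca²⁺ per Na⁺, so that calcium carries only two thirds of the current. The cell model would inherit a large, spurious sodium influx.

This simulated pore is selective at 100 mV and hardly selective at 200 mV. At the lower voltage, expect a few dozen Ca²⁺ per Na⁺, or well over 90% of the current. Please run at about 100 mV or less, setting the input field to the target voltage divided by the product of 0.87 and the box height. Extend sampling to several tens of microseconds, since ten may contain only one Na⁺ crossing. Give the fraction with its counting interval, voltage and salt concentrations, and label any extension to cellular conditions as an extrapolation.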